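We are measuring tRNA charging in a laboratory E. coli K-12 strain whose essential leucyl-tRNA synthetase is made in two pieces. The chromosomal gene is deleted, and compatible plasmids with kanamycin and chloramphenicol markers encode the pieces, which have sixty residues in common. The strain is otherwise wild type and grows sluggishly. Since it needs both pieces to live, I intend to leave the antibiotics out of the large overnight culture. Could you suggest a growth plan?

Keep both antibiotics in every plate, starter and production flask, especially the overnight culture. Your cells need synthetase activity, which one repaired gene could supply. Recombination within the shared region could create that gene, allowing plasmid loss and faster growth that would mask a charging defect. Schedule around the doubling time under selection and harvest in logarithmic phase. The supporting evidence is sparse and comes from yeast, and recombinants can retain both resistances. Check each batch against a full-length control by immunoblotting for both pieces, discarding any with intact enzyme.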